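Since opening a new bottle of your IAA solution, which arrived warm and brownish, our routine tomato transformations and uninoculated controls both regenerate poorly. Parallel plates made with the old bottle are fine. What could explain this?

The IAA in the new bottle has most likely degraded. It is sensitive to heat, light and oxidation, and a good solution should be colourless or nearly so. Your parallel plates point to that bottle, and the affected uninoculated controls rule out Agrobacterium. Breakdown products may also be inhibiting the tissue, so adding extra isn't a reliable fix. A wrong concentration or contamination is possible, but less likely.

Here is what I'd do:

1. Set the bottle aside and discard media made with it. Send a photograph, the lot number and your plate comparison with a request for a replacement shipped cold, ideally from another lot.
2. Move affected explants onto medium made with the old bottle now. Those still green may recover, but restart any important transformations as insurance.
3. If the old bottle is running low, dissolve IAA powder in a little ethanol or 1 M NaOH, dilute with water to 1 mg/mL and filter sterilise. Keep small aliquots dark at −20°C.
4. Check that the replacement's labelled concentration and solvent match the old one, and compare a few plates before switching. You should see any difference within two to three weeks.

IAA also decays in poured plates, so add it once the medium has cooled to about 50°C, store plates cold and dark, and use them within a week or two.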